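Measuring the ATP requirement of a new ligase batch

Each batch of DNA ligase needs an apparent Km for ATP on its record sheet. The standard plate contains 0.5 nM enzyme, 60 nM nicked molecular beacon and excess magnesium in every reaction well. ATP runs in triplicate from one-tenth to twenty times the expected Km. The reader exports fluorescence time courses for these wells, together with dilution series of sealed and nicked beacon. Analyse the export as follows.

1. Keep the full ATP range, because the upper points define the plateau. A series needs shortening when the beacon itself reaches a few hundred nanomolar, where its fluorescence may lag and imitate substrate inhibition. Here the beacon stays at 60 nM throughout, so that concern does not apply.
2. Take the early linear slope from each trace. Later readings underestimate the rate as nicked DNA is used up.
3. Subtract the nicked calibration slope from the sealed calibration slope, and divide each reaction slope by the result. Unsealed beacon also fluoresces, so each ligation contributes only the difference in brightness.
4. Fit v = Vmax[ATP]/(Km + [ATP]) to all the rates by nonlinear regression. Reciprocal plots give too much influence to the slowest, noisiest wells.
5. Examine the residuals and the agreement between replicates, since these reveal pipetting errors and poor fits.
6. Record Km with its confidence interval, and label it as apparent at 60 nM DNA. The DNA may not be saturating, so batches should be compared at this same concentration.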